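Can a very sensitive method miss something plentiful? Autometallography reveals minute metal deposits in brain tissue, yet unstained sections often contain silver or mercury when vaporized and analysed by mass spectrometry. The stain probably responds only to particular inorganic compounds. Sensitivity to one form, in other words, promises nothing about the rest.

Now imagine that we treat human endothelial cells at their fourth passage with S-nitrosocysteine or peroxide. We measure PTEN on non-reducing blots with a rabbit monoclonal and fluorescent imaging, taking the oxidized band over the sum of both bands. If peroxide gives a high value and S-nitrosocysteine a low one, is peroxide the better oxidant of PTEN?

Put the antibody in place of the stain, and the two oxidation products in place of the metal compounds. If one product binds antibody poorly, we will rank visibility and call it potency.

In rat smooth muscle cells, S-nitrosocysteine leaves PTEN in a form that one popular monoclonal scarcely detects, probably through a concealed epitope, so this ratio understates oxidation. In endothelium that is only a suspicion. To settle it, split the lysates and incubate with vehicle, 20 mM DTT or 20 mM ascorbate for thirty minutes at 25°C, away from light. If summed PTEN falls and DTT brings it back, protein was escaping detection. If ascorbate cannot do likewise, a disulfide is likely. Then compare the oxidants by how much reduced band each removes, normalized to total protein.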